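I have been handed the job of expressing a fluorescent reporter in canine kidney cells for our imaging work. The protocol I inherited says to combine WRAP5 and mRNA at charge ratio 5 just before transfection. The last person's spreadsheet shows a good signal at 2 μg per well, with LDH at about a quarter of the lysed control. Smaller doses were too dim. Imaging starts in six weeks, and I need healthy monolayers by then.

I should mix a batch today and leave it at 4 °C for at least a month. Time spent assembled is part of the formulation, and WRAP5 particles can lose much of their membrane toxicity while still delivering mRNA. Always mixing on the day could therefore keep giving me the harshest version. I cannot assume that this carries over from HeLa to canine cells, so I will save unmixed ingredients for a fresh control. Both batches will share a plate and a blot, and I will switch if the older one causes less leakage with enough expression.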